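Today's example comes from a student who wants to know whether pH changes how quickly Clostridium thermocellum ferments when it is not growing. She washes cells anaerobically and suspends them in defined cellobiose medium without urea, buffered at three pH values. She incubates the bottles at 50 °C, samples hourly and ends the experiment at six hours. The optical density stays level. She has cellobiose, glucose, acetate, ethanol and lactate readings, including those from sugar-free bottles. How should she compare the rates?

Whenever you stop growth by withholding a nutrient, ask whether catabolism needs it too. In this organism, leaving out nitrogen causes trouble after about a day, when fermentation slows and can stop with roughly half the cellobiose unused. The reason may be that ammonium activates enzymes that form pyruvate, although that is unproven. For a run of several days, you would keep the urea and limit sulfur.

Now look at her schedule. She finished at six hours, long before that stall would develop, and the level density shows that growth had stopped. Omitting urea was a sound choice, and she can analyze the data she has.

For each interval, she takes the millimoles of cellobiose consumed per liter and subtracts half the millimoles of glucose released per liter, since that sugar was never fermented. She divides the result by biomass concentration and elapsed hours. The sugar-free bottles tell her how much product came from stored glycogen. Then she compares the three pH values over matching intervals and reports short-term rates in nitrogen-free medium.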